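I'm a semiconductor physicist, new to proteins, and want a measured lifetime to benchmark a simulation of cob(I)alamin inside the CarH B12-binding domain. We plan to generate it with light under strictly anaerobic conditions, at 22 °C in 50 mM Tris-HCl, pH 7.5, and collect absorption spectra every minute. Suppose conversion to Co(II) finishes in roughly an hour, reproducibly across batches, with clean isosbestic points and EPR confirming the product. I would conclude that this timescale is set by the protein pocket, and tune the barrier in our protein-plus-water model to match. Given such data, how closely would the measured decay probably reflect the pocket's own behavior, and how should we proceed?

Where does the electron go when Co(I) becomes Co(II)? It needs an acceptor. The spectra and EPR identify the cobalt product, but they don't identify that partner. Clean isosbestic points only suggest that two absorbing species dominate. Reproducibility shows that the conditions repeat, including the buffer.

Could oxygen be the acceptor? Cob(I)alamin reacts with it very quickly, so a slow leak could set the clock. Strict anaerobic handling and agreement between batches make that less likely. Could the measuring light drive the decay? Brief exposures once a minute should contribute little with a shuttered beam. Could Co(I) react with Co(III) left after illumination? That would give Co(II), but it should be hindered when both are buried in protein.

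What remains? Protons are an obvious candidate. Cob(I)alamin is a strong reductant, and protonation opens a route to Co(II) and hydrogen. Who supplies the proton? At pH 7.5, free protons are only about 30 nM. Most of the Tris is protonated, giving about 40 mM of a weak acid. That is roughly a million times more, and it is a much better donor than water. It might reach the cofactor directly or relay protons through a surface residue. The pocket could restrict access while the rate still depends on buffer concentration.

Does the model contain that route? With only protein and water, it does not. A fitted barrier would silently absorb any buffer chemistry.

So I would treat the hour as a lifetime in this particular solution, and the pocket's own could be considerably longer. I consider buffer involvement a serious possibility, though unproven. Before tuning, I would measure rate constants at several Tris concentrations, say 5 to 100 mM, holding pH and ionic strength fixed. If they vary, use the extrapolation to zero buffer as the benchmark. If they stay flat, your value becomes much more defensible.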